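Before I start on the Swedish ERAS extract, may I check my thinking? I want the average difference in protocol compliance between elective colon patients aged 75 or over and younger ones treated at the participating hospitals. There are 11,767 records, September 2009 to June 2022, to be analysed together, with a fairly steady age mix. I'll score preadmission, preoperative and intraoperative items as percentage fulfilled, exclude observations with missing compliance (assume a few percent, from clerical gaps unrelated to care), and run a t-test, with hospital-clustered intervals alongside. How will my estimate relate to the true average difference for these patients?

Consider the patient's path through the protocol. Counselling comes before admission, followed by the wait for surgery, a carbohydrate drink, prophylaxis, transfer to theatre, anaesthesia and warming. Each item records something done or not done at that moment, so later recovery or deterioration cannot change it. An older patient may have an item withheld because of frailty or comorbidity, but that is part of the difference being sought.

One possible distortion is that a patient's experience goes unrecorded. Exclusion would matter if difficult cases disappeared selectively from one age group. Even if 3% of one group were missing and scored ten points below the rest, its mean would shift by only about 0.3 points. With clerical gaps unrelated to care, the expected shift is essentially zero.

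A patient treated in 2009 also met different routines from one treated in 2022. That could create an age difference if older patients were concentrated in particular years, but the steady age mix makes any such contribution small. Patients in the same hospital share staff and habits, which reduces precision, and the clustered intervals account for this.

The estimate should therefore be essentially unbiased for the true average difference among these patients over this period, and close to it. Assuming a standard deviation of 15 points and about 40% older patients, the ordinary 95% interval would be roughly ±0.6 points. The clustered interval may be wider and is the better guide to uncertainty. The result describes the compliance gap without establishing that age itself causes it.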